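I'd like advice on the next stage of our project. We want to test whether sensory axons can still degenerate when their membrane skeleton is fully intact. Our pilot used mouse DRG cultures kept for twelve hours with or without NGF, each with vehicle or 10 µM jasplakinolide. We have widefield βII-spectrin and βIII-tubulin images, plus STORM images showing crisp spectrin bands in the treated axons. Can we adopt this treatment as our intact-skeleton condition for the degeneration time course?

STORM images like yours usually arise when someone finds a well-stained stretch and records there, so they describe only the spectrin that remains. At 10 µM, jasplakinolide keeps most regions periodic but leaves others without spectrin. Withdrawal alone leaves spectrin present but disordered. Your proposed intact condition may therefore contain gaps, which would undermine the whole time course.

First select unbundled distal axons using only tubulin, since proximal ones can look poorly ordered even in health. Register and binarize the widefield channels, setting the threshold from background, and thin tubulin to centerlines. Calculate occupancy as spectrin-positive centerline length divided by total centerline length. Verify that tubulin is continuous and focused across gaps.

Separately, score the STORM autocorrelation peak near 190 nm minus the trough near 95 nm, with and without empty segments.

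Call the skeleton intact only if both measures resemble NGF-fed vehicle controls. The gaps are known from only one system and dose, so estimate them from your drug-plus-NGF group. If occupancy falls, titrate against both measures, without assuming that 1 µM avoids gaps.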